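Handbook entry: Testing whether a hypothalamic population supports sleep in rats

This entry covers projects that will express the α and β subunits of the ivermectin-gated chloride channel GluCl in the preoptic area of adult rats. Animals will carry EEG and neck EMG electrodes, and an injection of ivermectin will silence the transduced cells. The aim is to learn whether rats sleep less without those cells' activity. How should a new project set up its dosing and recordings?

The usual design compares ivermectin with vehicle in channel-expressing animals, which credits the neurons with anything the drug does by itself. In male DAT-Cre mice, 10 mg/kg i.p. increases wakefulness and reduces NREM and REM sleep without a functional channel. Treat this as a risk to check in rats, where it could make preoptic cells look sleep-promoting.

1. Prepare a second group with only the β-subunit virus. These rats share the surgery and viral exposure but have no working channel, so they reveal the drug's own effect.
2. Screen the dose in that group, starting EEG/EMG 24 hours beforehand for a baseline. For midbrain dopamine neurons in those mice, the starting dose is 5 mg/kg, which changes sleep through silencing without detectably disturbing controls over 48 hours. Rats need their own screen, with doses agreed with the veterinarian.
3. Check that the candidate dose works in two-subunit rats, because it is possible to go too low. In the mice, 2.5 mg/kg produces no detectable sleep change even with both subunits.
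4. Give both groups vehicle and then ivermectin. Match volume and circadian time so that neither differs between treatments.
5. Record both groups over the entire analysis window, allowing at least four days. The mouse phenotype occupies days two to four, so two quiet days in controls would leave part of it unchecked.
6. Inspect the controls. Sleep loss could account for some or all of your result, while extra sleep could conceal part of it. If they look unchanged, confirm that their confidence intervals exclude an effect as large as yours.
7. Calculate ivermectin minus vehicle in each group, subtract the control difference from the two-subunit difference, and test the group × treatment interaction.

Base any claim about preoptic cells on that final difference.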